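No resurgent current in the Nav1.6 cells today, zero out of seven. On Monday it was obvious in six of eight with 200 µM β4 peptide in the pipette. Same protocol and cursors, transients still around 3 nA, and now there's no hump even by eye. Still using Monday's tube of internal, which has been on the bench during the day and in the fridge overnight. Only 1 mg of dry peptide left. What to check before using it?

The peptide in Monday's internal has most likely degraded or stuck to the tube. Normal transients with no hump are what you'd expect, since Nav1.6 in a cell line generally needs the added blocker to produce resurgent current. Retire that tube, and check three things before opening the powder:

- Compare series resistance and time after break-in with Monday's files. Peptide diffuses in slowly, so smaller tips or earlier recordings could hide the effect. Aim for under 5 MΩ and wait at least five minutes.
- Confirm that the cells and bath are the same. In ND7/23 cells, endogenous channels can supply nanoamp transients, so if you use TTX-resistant Nav1.6, make sure the TTX went in.
- Look for any frozen stock or internal from Monday, which would let you test the idea without spending powder.

If those turn up nothing, go ahead. Depending on the peptide's length and net content, 1 mg makes roughly 2 mL at 200 µM, so use the supplier's figures for the exact volume.

Let the vial reach room temperature, spin it down, and dissolve the contents in sterile water to 10 mM, about 40 to 50 µL, unless the data sheet advises otherwise. Freeze 2 µL aliquots in low-binding tubes at −80 °C. Each makes 100 µL of internal, giving you about twenty recording days. Dilute one each morning into fresh internal that you've already filtered, because filters can bind peptide. Keep it on ice, backfill only enough to reach the wire, and discard the remainder that evening.

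Test three or four cells, recording just after break-in and again at five and ten minutes. A hump that grows in tells you the old tube was the problem. If there's still nothing despite good access, leave the other aliquots frozen, recheck the dilution, and try fresh bath with a new transfection or thaw. I'd also reorder today, since synthesis can take weeks.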